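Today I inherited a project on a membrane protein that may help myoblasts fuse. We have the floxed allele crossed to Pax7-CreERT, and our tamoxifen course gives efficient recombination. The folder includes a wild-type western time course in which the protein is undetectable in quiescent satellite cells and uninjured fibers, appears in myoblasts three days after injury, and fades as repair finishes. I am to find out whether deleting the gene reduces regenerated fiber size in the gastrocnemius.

Deleting a gene leaves previously made protein in place, so an inducible knockout is only informative once that protein is gone. This matters when resting cells hold a durable supply. Preliminary evidence suggests that CaMKII lasts at least three months in quiescent satellite cells. For a target like that, I would use one injury and full regeneration to deplete it, verify the loss, and take my measurements after another.

Does my target have a supply to deplete? The time course says it does not. Neither resting stem cells nor fibers contain it, and production begins only after damage. If I delete the gene beforehand, recombined cells will never make it. The ordinary single injury is the right experiment.

1. I will set up mutants, Cre-negative littermates and Cre-only controls, balanced for sex and age. I will pencil in eight per group and check that number against our usual variation between mice.
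2. All of them will receive our established tamoxifen course, followed by two weeks of rest.
3. I will inject cardiotoxin into one gastrocnemius and leave the other untouched.
4. On day 3, I will isolate myoblasts from a few additional mutants and controls for a routine knockout western. That is when controls express the protein, so an empty mutant lane will mean something.
5. On day 14, I will harvest the main groups, stain for laminin and nuclei, and measure regenerated fiber areas across complete sections on coded slides.
6. I will compare genotypes with the mouse as the unit of analysis.

This also gives me the cleanest interpretation. Every group enters the experiment with muscle that developed normally, and any difference arises during one episode of repair. Injuring twice would add eight weeks and another procedure for each animal with nothing to gain.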